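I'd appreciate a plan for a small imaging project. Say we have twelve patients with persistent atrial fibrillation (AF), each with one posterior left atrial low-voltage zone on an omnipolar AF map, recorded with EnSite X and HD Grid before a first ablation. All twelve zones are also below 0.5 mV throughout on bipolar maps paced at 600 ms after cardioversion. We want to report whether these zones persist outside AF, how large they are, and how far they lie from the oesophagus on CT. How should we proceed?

Your existing maps are enough. A slow-paced reference misleads when a zone disappears on it and is written off as artefact, since most such zones return with faster pacing. All twelve of yours remain low at 600 ms, so they are fixed zones and you can go straight to measuring them.

1. Export each patient's AF and paced maps with their surface geometry. Put them on a common shell, and exclude the pulmonary veins and mitral annulus using the same boundaries on both.

2. Pair AF and paced points that are less than 3 mm apart. Measure this along the surface so that the partners belong to the same stretch of wall.

3. Outline each zone at the 0.5 mV threshold on each map. Use one interpolation setting and one rule for drawing borders in all twelve patients, so that the outlines are comparable.

4. Calculate each zone's area in square centimetres and as a percentage of the included atrial surface. Give the AF and paced areas separately, along with their shared area and the median voltage in each rhythm.

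5. Segment the left atrium and oesophagus on CT. Register the mapping shell to the CT atrium with your usual landmarks, such as the pulmonary vein ostia, and transfer the paced outline to it.

6. Measure the shortest distance from that outline to the outer oesophageal wall. Record the distance from the zone's centre too, as a large zone may approach the oesophagus at only one edge.

7. Present one row per patient, followed by medians and ranges. With twelve patients, readers can easily inspect every value.

In the methods, state the catheter, pacing site, cycle length and threshold. In the results, describe all twelve as fixed low-voltage zones, present both in AF and during pacing at 600 ms, and give their areas and distances.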